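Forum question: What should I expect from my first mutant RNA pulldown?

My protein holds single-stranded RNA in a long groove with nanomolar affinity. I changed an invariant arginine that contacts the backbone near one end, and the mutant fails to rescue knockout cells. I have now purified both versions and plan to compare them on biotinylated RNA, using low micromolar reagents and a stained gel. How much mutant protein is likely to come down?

Best answer: Expect roughly as much as wild type, or a little less, and refine that estimate from the interface and your concentrations. Conservation and failed rescue show that the arginine matters, but say little about how much protein stays on beads.

1. Count what remains. A long groove that loses one peripheral contact keeps most of its grip. Expect a bigger drop if the interface is small, the contact is buried or base-specific, several contacts are lost, the protein misfolds, or binding is already marginal in your buffer.

2. Work out occupancy. For total protein P and total RNA sites R, set S = P + R + Kd. The fraction of protein bound is [S − sqrt(S² − 4PR)]/(2P). With 1 µM protein and 3 µM sites, moving Kd from 5 to 50 nM only takes you from almost 100% to 98%. These first two steps should drive your prediction.

3. Treat the washes separately. With no rebinding, retention is exp(−koff × t), for dissociation rate koff and total wash time t. An illustrative rate of 0.001 per second leaves 89% after two minutes. Twice that rate leaves 79%, and ten times leaves 30%. Predict a weak band only if you have grounds for such a large change. Moderate salt alone is insufficient grounds.

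4. Quantify each band relative to its input. Similar values mean that binding persists. To compare affinities, titrate protein against trace RNA in a gel shift, or measure on and off rates by biolayer interferometry.

5. Explore other reasons for the failed rescue. An exposed arginine may also bind a protein partner. If your replacement was cysteine, test serine as well to check for disulfide artifacts.

The evidence for this expectation is limited and reports are mixed, so use step 4 to see whether it holds for your protein.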